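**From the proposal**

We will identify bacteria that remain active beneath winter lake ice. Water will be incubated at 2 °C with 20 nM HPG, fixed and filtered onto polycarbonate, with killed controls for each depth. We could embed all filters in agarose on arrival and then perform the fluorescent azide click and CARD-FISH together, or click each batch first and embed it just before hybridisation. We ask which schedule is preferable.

**Review**

The schedules differ in whether a dissolved probe encounters a support that is presumed inert. Such supports offer so much surface that even weak attraction can leave a good deal behind. Some synthetic inhibitors of protein binding cling to the Sepharose beads used to test them, so that effective compounds appear useless.

In the first schedule, the dye would soak through agarose. This roughly doubles background in deep-ocean preparations, possibly because the gel retains it. I would suspect the same for cold lake water, where losing faint cells would exaggerate winter dormancy. Processing wedges of one killed and one live filter both ways would settle it.

I recommend the second schedule, with three washes and drying between clicking and embedding. Please also specify picolyl azide, at 5–10 µM for 30 minutes. In low-activity seawater, standard azide detects about half as many cells, and doubling its dose doesn't help. Add transfer to slides coated with 3% gelatine, which should reduce background about threefold, and budget for a pilot confirming that cells and signal survive the complete procedure.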